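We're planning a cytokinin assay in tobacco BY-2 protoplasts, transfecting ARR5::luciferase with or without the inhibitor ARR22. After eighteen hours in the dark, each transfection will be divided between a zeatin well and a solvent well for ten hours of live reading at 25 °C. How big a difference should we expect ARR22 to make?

Variation in DNA uptake would be the usual concern, but each treated well has a mock from the same transfection, so uptake can't pass for induction. The weaker point is that the measured product has most of a day to collect before you try to change its production. New output may then be a small addition to a large store, and blocking that addition hardly moves the total.

I suspect you'll see little difference, and might wrongly decide that ARR22 fails in tobacco. In Arabidopsis suspension protoplasts, overnight incubation lifts basal luminescence and obscures most of the cytokinin response, presumably through stored luciferase. The ARR5 reporter also responds feebly there without an added B-type regulator. I can't promise that BY-2 shares either problem.

To find out, borrow the Arabidopsis conditions. Give 200,000 cells 3 µg reporter plus 1 µg ARR2 plasmid, start reading at six hours, and add 1 µM zeatin at seven. Compare that with eight- and eighteen-hour starts, each with and without ARR2. If the problems carry over, an early start with ARR2 should give the clearest excess of zeatin over mock. Bring in ARR22 once that excess comfortably exceeds your replicate scatter.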